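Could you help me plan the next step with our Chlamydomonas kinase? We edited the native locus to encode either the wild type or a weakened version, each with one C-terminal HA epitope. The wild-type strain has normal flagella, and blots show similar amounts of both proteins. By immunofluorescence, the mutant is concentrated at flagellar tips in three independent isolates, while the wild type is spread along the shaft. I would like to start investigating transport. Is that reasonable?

Yes, go ahead. I would hesitate if this were an overproduced GFP fusion, because a self-associating tag may trap a locally concentrated mutant while leaving the wild type looking normal. That would call for rebuilding both with an unrelated monomeric tag. Your proteins carry a single small epitope and come from the native locus, so that concern does not apply.

1. Trace flagella from base to tip in images taken with identical settings. Use mean intensities to obtain (tip − background)/(shaft − background), which is about one without enrichment.
2. Compare the genotypes, treating each isolate as a replicate.
3. Costain for an intraflagellar transport protein. If it also gathers at mutant tips, look for a general problem with turnaround or return. If its distribution is unchanged, focus on the kinase's own delivery, retention and retrieval.
4. Record transport in live flagella by differential interference contrast microscopy, and measure speeds and frequencies in both directions from kymographs.

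Your existing strains are suitable for all of this, and you can describe the accumulation as an effect of the mutation.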